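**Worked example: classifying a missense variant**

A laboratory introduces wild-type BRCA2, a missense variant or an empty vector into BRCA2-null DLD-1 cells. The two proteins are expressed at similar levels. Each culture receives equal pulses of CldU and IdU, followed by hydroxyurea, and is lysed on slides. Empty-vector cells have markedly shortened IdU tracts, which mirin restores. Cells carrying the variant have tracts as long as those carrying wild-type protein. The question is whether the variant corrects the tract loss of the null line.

Long tracts deserve a second thought when degradation might remove only one nascent strand, since the other continues to stain. This is a particular concern if RAD52 is impaired, or if nascent single-stranded DNA builds up with no accompanying shortening. S1 nuclease treatment before spreading is used to uncover such losses.

In this example, the empty-vector control shortens plainly without digestion. The defect being complemented removes both labelled strands, and these slides can detect it. A variant that failed to correct it would give short tracts too, so the conventional analysis applies.

Measure both segments of each dual-labelled fibre on coded slides and take the median IdU/CldU ratio for each culture. Check that unstalled cultures give ratios near one. Then compare the variant with both controls, treating independent experiments as the replicates.

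If the variant consistently matches wild type and exceeds empty vector, report that it corrects the tract loss caused by BRCA2 deficiency. Its ability to support homologous recombination is a separate question with its own assay.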